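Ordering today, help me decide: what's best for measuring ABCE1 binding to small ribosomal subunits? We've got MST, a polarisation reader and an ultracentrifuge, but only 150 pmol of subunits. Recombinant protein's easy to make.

I'd use MST with labelled subunits and titrate unlabelled ABCE1, so the easy reagent is the one in excess.

1. Order an amine-reactive red dye, coated capillaries and AMP-PNP. Lightly label about 50 pmol of subunits in HEPES with magnesium, then remove free dye.
2. Hold subunits at 10 nM across sixteen twofold ABCE1 dilutions from 10 µM. At 20 µl per point, each curve uses about 3 pmol.
3. Include 1 mM AMP-PNP, 5 mM magnesium and 0.05% Tween 20, and compare with ADP. Spin ABCE1 first, since aggregates ruin traces.

Polarisation with labelled ABCE1 means titrating subunits, which is affordable only if binding is tight. Keep about 30 pmol for sucrose gradients and an ABCE1 blot, both as confirmation and as a fallback if labelling disrupts binding.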